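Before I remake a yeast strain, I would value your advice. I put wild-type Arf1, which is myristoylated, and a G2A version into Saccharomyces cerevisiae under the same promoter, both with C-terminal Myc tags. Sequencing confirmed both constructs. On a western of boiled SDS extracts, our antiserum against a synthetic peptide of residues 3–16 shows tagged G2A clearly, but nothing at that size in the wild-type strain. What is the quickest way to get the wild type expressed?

It may be expressed already. Myristoylated protein can be practically invisible to an antiserum raised against an unmodified N-terminal peptide, even after boiling and even if that peptide starts beyond Gly2.

Run twofold dilutions of both extracts on duplicate blots, probing one with your serum and the other with anti-Myc. If Myc reveals plentiful wild-type protein that the serum misses, keep the strain and quantify through Myc. If Myc also finds only G2A, troubleshoot expression. Support for this masking comes from a single antiserum, so the missing band alone proves neither explanation.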